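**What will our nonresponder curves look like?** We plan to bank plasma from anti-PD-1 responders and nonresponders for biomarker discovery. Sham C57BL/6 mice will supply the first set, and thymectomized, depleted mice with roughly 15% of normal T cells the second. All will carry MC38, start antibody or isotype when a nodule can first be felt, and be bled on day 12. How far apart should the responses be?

**Best answer:** You are counting on a partial defect to cause outright failure at a small job. Systems with spare capacity often absorb such losses, and fail only when pushed. The spare capacity here is the T-cell pool, and the small job is a new, immunogenic nodule. The responses may therefore be close together, and your "nonresponder" tubes could hold plasma from responders.

Severely lymphopenic mice can still benefit from anti-PD-1 alone against just-palpable MC38. Waiting longer may separate the groups, but published responses of bigger tumors are inconsistent even in healthy hosts. Before banking anything, try several starting volumes in both hosts, including 100–200 mm³.

Should the shams stop responding too, pilot chemoradiotherapy in every arm at 100–150 mm³. Give 12 Gy to the tumor and 4 mg/kg cisplatin on day 0, then 10 mg/kg antibody or isotype on days 2, 5 and 8. Limited evidence suggests that only shams then gain, although your markers would describe blockade after chemoradiotherapy. Label the samples only after verifying each host's response against its isotype controls.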